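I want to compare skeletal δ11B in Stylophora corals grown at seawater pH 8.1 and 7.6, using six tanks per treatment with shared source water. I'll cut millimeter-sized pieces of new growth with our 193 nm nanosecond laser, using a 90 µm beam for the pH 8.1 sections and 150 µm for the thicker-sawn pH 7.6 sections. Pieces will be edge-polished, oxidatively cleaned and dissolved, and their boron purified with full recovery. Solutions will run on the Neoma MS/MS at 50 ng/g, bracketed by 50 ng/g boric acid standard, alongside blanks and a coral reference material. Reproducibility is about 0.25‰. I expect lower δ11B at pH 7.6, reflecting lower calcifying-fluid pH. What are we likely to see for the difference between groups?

The two groups differ in preparation as well as seawater pH, since the pH 7.6 sections are thicker and are cut with a wider beam. Beam size can affect isotope fractionation when the ablated aerosol is what enters the mass spectrometer. Here, however, the laser only frees a piece of skeleton, and the measurement is made on the solid left behind.

Cutting could still alter boron along the edges. Heat from a nanosecond pulse penetrates carbonate by roughly a micrometer or less. Even a generous 5 µm altered rim would make up about 2% of a millimeter-wide piece, so a 5‰ shift there would move the bulk value by only 0.1‰, and that is before the edges are polished away. Thicker pieces will supply more boron and calcium, but both groups consist of new growth, purification removes the matrix, and full recovery prevents fractionation during separation. Running samples and standards at 50 ng/g then puts both groups on the same analytical footing, with blanks and the coral reference tracking contamination and accuracy.

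On the culture side, shared source water gives both treatments the same starting boron isotope composition, and six tanks each provide independent replication. The contrast should therefore reflect the corals' response to the treatment.

Its size follows from borate speciation. Taking a pKB near 8.6 and a fractionation of about 27‰, seawater borate becomes roughly 4‰ lighter between pH 8.1 and 7.6. Corals raise their calcifying-fluid pH and partly defend it against acidification, so the internal decline should be smaller than 0.5 units. If the fluid starts near pH 8.5 and falls by 0.15 to 0.20, skeletal δ11B would drop from about 24‰ to 21–22‰. Stronger or weaker regulation, giving declines of 0.10 to 0.25, would widen the range of differences to about 1.5–3.7‰.

Even the low end is six times the analytical reproducibility. Tank variation is not yet known, but a between-tank standard deviation of 0.7‰ would give a standard error of about 0.4‰ on the difference, leaving it resolvable.

I would proceed as planned, expecting the pH 7.6 corals to be about 2–3‰ lower in δ11B, with the exact gap depending on how strongly they regulate internal pH.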